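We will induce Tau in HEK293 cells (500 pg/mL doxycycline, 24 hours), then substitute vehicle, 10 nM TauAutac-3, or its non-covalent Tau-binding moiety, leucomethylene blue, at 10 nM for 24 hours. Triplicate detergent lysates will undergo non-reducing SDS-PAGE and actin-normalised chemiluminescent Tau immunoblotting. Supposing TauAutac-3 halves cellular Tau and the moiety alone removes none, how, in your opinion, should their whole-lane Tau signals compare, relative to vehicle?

The TauAutac-3 lanes should give about 50% of the vehicle signal, and the leucomethylene blue lanes about 100%, with exposures in the linear range.

Both compounds bind Tau, so it is reasonable to ask whether they could hide the antibody's epitope and imitate degradation. To do so, they would have to remain on a large share of the Tau molecules until the membrane was probed. Here the binding is non-covalent and the dose is only 10 nM. Lysis dilutes the compound, SDS disrupts its binding site, and electrophoresis, transfer and washing separate it from the protein. Omitting the reducing agent preserves disulfide bonds, but does not stop SDS from stripping off a small ligand. Masking is therefore not a realistic contributor.

Non-reducing conditions may leave some Tau in disulfide-linked dimers or larger species, but whole-lane measurement counts those along with the monomer, and actin corrects for loading. The design should report the true twofold loss with TauAutac-3 and no change with the binding moiety alone.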